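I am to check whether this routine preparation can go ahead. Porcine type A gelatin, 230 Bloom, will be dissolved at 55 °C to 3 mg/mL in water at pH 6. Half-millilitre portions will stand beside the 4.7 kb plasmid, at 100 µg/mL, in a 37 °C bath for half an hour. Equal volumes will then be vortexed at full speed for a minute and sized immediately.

I see a polymer being heated shortly before it has to assemble, which matters if it is still in its hot conformation when its partner arrives. Gelatin mixed with plasmid at 55 °C can give uneven particles of over twice the diameter, possibly because its helices are gone.

But that requires heat at the moment of mixing. Half a millilitre reaches bath temperature within minutes, so these solutions will meet at 37 °C, where this 30:1 recipe works. I will run it as written, dissolving hot and mixing warm, and expect roughly 150–200 nm.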